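Can a routine incubation destroy what it was meant to reveal? Warming worms with detergent and protease opens their tough cuticle, but can leave their RNA in pieces, probably because nucleases act before they are disabled. The yield looks normal, so a concentration check misses the damage.

Similarly, an enzyme in yeast membranes joins the fatty acid ricinoleate to coenzyme A, while neighbouring enzymes split the product. Counting only intact product makes the preferred substrate look poor. In each case change continues during a wait, and the chosen readout misleads.

**Exercise**

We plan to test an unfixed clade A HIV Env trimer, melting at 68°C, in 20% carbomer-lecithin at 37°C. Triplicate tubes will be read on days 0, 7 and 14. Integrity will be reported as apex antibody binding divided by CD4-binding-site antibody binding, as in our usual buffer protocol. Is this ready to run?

**Solution**

The protein sits unobserved in a warm mixture, where its starting form can drain away. Like the RNA yield, the ratio could conceal this, since it stays level when both terms fall and becomes noise when both reach background. The mechanism here is unknown, so there is no identified product to count instead, as there is in yeast.

The plan needs revising. In carbomer-lecithin at 37°C, even thermostable unfixed trimers can lose all detectable binding by day three, whereas about half lasts a week in saponin complexes. Both sites fade together. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, using the lowest practical dilution for later tubes. Divide each antibody's response by its own untreated starting response, and run native gels alongside.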